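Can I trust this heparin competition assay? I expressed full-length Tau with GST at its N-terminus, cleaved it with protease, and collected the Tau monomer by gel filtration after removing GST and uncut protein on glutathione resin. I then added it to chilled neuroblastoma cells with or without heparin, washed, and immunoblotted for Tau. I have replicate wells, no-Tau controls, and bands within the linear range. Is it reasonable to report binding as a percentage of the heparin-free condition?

Yes, that is reasonable. Trouble arises when a bulky tag is still on Tau's N-terminus as it meets the cells. It can then block binding even with the repeats present, probably by covering an N-terminal site, which calls for a C-terminal fusion and a comparison of both orientations. Your GST was removed beforehand, so you have nothing to reclone.

Normalize for loading, subtract the no-Tau background, and calculate 100 × signal with heparin ÷ signal without heparin. Report the variation among replicates, and limit your conclusion to monomer on these cells.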